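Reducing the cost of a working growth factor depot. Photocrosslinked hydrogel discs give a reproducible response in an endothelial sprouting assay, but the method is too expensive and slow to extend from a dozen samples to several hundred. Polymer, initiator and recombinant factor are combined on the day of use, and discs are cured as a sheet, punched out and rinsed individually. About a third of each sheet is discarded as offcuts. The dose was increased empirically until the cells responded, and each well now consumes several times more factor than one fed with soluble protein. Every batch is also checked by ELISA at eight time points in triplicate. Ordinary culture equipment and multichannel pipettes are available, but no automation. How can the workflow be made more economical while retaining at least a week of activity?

I would make blank discs in bulk and add the factor after curing and washing. Protein is probably your main expense, and this avoids losing it to offcuts, rinses and radical damage. In PEG diacrylate, photocuring can leave nearly all of a dilute protein unrecoverable, probably by damaging or tethering it. Your gel may differ, but this could explain your high dose. The catch is that release may be faster, so pilot it first, using the real factor, since concentrated model proteins hide curing losses.

1. Cure blank sheets, punch them and wash the discs together under sterile conditions. Hydrolytically stable gels generally keep for weeks at 4 °C.
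2. Partly dry the discs in a low-binding plate, add 5 to 10 µL of factor in 0.1% BSA by multichannel, seal and leave overnight at 4 °C. Use only what they absorb completely, so that no rinse is needed.
3. Compare your current discs with post-loaded ones at the full, one-third and one-tenth dose, including blank discs and soluble factor. Also transfer discs preincubated for seven days, with medium changes, onto fresh cells, since an early burst alone can drive sprouting.
4. If activity fades early and your factor binds heparin, as VEGF165 and FGF-2 do, try about 0.1% w/v methacrylated heparin in the gel to retain it. For positively charged factors, 5% w/v 3-sulfopropyl acrylate is a cheap alternative to test.
5. Run the full ELISA profile on three batches, then test only day one and a day six to seven collection, in triplicate. That cuts 24 samples to six. Repeat the profile when reagent lots change.

If post-loading cannot last the week, keep your present chemistry and reverse pipette 10 to 20 µL portions into silicone moulds or wells. Eliminating offcuts alone saves a third of the factor, and you can rinse by multichannel. Recheck the cure, because oxygen inhibits small volumes more.

Before changing anything, assay the rinses from one ordinary batch. If they contain much of the dose, a shorter rinse may be an immediate saving, provided the cells tolerate blank discs treated the same way. If rinses and cumulative release together account for little of it, suspect the cure.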